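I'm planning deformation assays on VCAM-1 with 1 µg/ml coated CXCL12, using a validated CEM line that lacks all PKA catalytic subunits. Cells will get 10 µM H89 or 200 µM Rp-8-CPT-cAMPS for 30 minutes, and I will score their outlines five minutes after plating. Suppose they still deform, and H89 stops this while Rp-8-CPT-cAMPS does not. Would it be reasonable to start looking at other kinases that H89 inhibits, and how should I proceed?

Yes, go after the other targets. This inhibitor pattern can mislead in ordinary CEM cells, where PKA contributes to deformation but Rp-8-CPT-cAMPS gives partial inhibition only after CXCL12 is cut three- to fourfold. Your line has no PKA catalytic subunits for H89 to inhibit. Its effect must therefore come from something else at any chemokine dose, and weakening the stimulus could not change that conclusion.

1. Check that H89-treated cells remain viable and attached, so that you are scoring a specific failure to deform.

2. Shortlist known H89 targets expressed in your line. ROCK is a sensible first candidate because it regulates actomyosin contraction.

3. Test a chemically unrelated inhibitor of each candidate against vehicle, with and without CXCL12, and compare the shape change that the chemokine induces under each treatment.

4. Confirm any hit by depleting the kinase and then restoring its expression.

Keep your 1 µg/ml coating and five-minute readout, and begin with ROCK.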